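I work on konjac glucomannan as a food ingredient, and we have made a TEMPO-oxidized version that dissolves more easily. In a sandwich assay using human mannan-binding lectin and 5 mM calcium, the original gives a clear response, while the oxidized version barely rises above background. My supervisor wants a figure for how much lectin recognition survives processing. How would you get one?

Comparing them in that one buffer is customary, but may exaggerate the loss. With carboxylated yeast mannan, 5 mM calcium can understate binding despite vastly exceeding the carboxylates, and 30 mM or more can partly restore it. Konjac needs its own check.

Titrate both materials at 5, 30 and 100 mM CaCl₂, keeping each level throughout the assay. Divide the oxidized concentration by the native concentration giving equal unsaturated, blank-corrected signal. Report every ratio, basing your figure on the lowest calcium level where the ratio plateaus. Add levels if it keeps falling.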